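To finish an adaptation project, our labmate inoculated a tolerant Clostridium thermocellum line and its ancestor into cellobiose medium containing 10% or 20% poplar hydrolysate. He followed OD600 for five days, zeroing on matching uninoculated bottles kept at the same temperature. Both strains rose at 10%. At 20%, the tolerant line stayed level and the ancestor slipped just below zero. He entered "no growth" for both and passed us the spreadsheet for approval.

The usual first move is to round the negative values to zero and accept both entries. Doing so discards a clue. Either strain can lighten poplar hydrolysate enough to read below the uninoculated bottle, which has no cells to fade it. The recorded change equals turbidity gained minus background absorbance lost, so a level trace could conceal modest growth, and a dip need not mean lysis.

We recommend rerunning the 20% bottles, with hydrolysate-free controls to check the inocula. From time zero onward, he should read each mixed sample against water, spin it down, and immediately read the supernatant using the same path length and dilution. Subtracting the second reading from the first gives cell OD. Every bottle needs its own subtraction each time, because strains may fade the medium differently. Sterile bottles get the same treatment to expose precipitates.

An increase beyond replicate scatter counts as growth. The size of the fading is poorly established and the correction needs checking locally, so washed-pellet protein should settle level or borderline cases. For now, both entries should read "no net OD600 increase; growth unresolved."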